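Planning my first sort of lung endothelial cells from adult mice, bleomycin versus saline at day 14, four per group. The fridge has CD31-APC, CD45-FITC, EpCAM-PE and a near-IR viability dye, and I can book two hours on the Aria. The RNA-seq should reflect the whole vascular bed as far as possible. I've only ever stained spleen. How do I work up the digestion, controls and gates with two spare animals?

Use one spare to work up digestion and titrate antibodies, and the other for a timed rehearsal. Perfuse with PBS, mince all lobes, and rock in collagenase I (2 mg/mL), dispase (1 U/mL) and DNase (0.1 mg/mL) at 37°C, comparing 30 and 45 minutes. Filter at 70 µm, lyse red cells and Fc block. Choose by live endothelial yield, favoring longer if tied, since fibrotic lungs resist digestion.

Bring unstained lung, single stains and a CD31 FMO. Gate live singlets, CD45-negative, EpCAM-negative, then CD31-positive, keeping scatter generous and including dimmer CD31 cells to retain lymphatics. Recheck gates on bleomycin lung, which is more autofluorescent.

Sort 20,000 cells per mouse into lysis buffer with the 100 µm nozzle, alternating groups. If rehearsal takes over ten minutes per sample, deplete CD45 cells magnetically first.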